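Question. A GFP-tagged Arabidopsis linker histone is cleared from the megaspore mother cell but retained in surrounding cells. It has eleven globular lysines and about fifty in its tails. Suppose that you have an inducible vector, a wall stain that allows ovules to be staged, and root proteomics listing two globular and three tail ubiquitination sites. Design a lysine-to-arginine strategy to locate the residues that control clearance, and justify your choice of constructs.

Model answer. A young ovule could be mistaken for one with a persistent reporter, but independent staging with the wall stain removes that difficulty. The real decision is how many changes to put into each test. Eliminating candidates in large groups is valid only when adding changes cannot reverse an effect. Within a single protein it can, because the extra changes may alter the molecule's fate in their own right.

Here the vulnerable group is the globular domain. With all eleven lysines replaced, the histone can be cleared on time, even though one of those replacements is sufficient for persistence. Destabilisation by the accumulated substitutions is suggested, but misfolding has not been demonstrated. A domain-by-domain search would give a false negative and be diverted to the tails.

Since a negative block cannot exclude its domain, begin with the five sites reported in roots. Make five single mutants and one combined mutant, which carries only two changes in the fold. Compare their abundance with wild type before clearance and in the surrounding cells, treating the disappearance of a dim mutant as uninformative. In several independent lines each, score the proportion of stage-matched mother cells that retain signal. If the combined mutant persists, compare the suspected site alone with the other four together. Persistence with only the single substitution locates the effect at that residue.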